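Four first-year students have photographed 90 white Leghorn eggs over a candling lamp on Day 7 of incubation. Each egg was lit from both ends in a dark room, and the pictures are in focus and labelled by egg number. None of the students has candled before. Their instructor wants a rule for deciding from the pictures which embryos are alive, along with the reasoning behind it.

A candling photograph records light that has passed through both contents and shell. Blood absorbs some of that light, so filled vessels appear as dark red branches. A living chick embryo has spread a broad network of them over the yolk by Day 7. After an early death, the network breaks down and blood often remains as a ring. An infertile egg never forms blood.

It follows that missing vessels count against life only if they would have shown up had they been there. In photographs of pigmented or spotted eggs, that condition can fail, and living embryos get called dead. Scorers then do better with the air-cell boundary, which stays sharp in life and blurs as dead contents decompose.

These shells are white. They transmit light well and add no pattern of their own, so a focused Day 7 photograph should show the network. The usual vessel rule therefore applies.

1. Give the students Day 7 reference pictures of living, dead and infertile eggs, because appearance depends on age.
2. Have them examine both views of each egg, since the embryo may lie to one side.
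3. Score distinct vessels branching from a dark embryo as alive.
4. Score a blood ring, or a dark remnant with disintegrating vessels, as dead.
5. Score an egg showing only a faint yolk shadow as clear. Candling cannot reliably separate infertility from very early death.
6. Have the students score independently, and let the instructor candle any disputed or rejected egg by hand. Return doubtful eggs to the incubator for two or three days, by which time a living embryo will have grown.

Finally, divide the number alive by the number alive plus dead. This gives survival among eggs that visibly began developing. Report the clear eggs separately.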